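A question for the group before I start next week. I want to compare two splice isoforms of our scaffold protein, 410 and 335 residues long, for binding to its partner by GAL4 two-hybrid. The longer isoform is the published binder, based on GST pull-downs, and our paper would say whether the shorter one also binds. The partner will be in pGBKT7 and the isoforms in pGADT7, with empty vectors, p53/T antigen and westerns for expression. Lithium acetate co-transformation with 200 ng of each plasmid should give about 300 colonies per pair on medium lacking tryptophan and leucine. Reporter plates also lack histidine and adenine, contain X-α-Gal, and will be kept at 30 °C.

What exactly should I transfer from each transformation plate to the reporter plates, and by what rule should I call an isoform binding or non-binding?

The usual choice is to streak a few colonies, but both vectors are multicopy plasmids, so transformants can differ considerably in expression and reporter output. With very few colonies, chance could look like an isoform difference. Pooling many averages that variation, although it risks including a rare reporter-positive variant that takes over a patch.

A pool also discards the information needed to interpret such growth. Sparse colonies in a spot might descend from one aberrant transformant or from several independent ones reporting real binding. Keeping clones separate distinguishes these cases, because spontaneous activation should also appear with empty vectors, while binding should produce an excess that needs both fusions.

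Logic alone would not warn that responders can be a small minority. That knowledge is empirical: certain true partners switch on the reporters in only about 5 to 20% of co-transformants, for reasons that remain uncertain. A strong p53/T control would not reveal this, but counting individual long-isoform clones would.

With 300 colonies available, transfer 100 per pair as separate light patches to gridded reporter plates and plates lacking only tryptophan and leucine. Treat the empty-vector pairs identically. After five days, score the proportion of viable clones that both grow and turn blue.

An isoform binds if its proportion is significantly above both controls by Fisher's exact test and an independent transformation reproduces the excess, however far it falls short of a majority. A short isoform at background is informative only when both fusions are expressed and the long isoform passes. Report it as no detectable interaction, with the counts.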